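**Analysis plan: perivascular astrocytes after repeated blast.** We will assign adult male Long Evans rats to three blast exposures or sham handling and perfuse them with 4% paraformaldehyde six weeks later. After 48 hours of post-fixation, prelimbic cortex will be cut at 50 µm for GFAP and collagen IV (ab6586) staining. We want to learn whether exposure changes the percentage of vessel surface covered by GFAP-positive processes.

Coverage values arise in two stages: one channel defines the vessel surface, and GFAP is then scored along it. Any vessel absent from the first channel goes unmeasured. In this preparation, GFAP-rich segments very often have weak or absent collagen IV staining, in control and exposed rats alike, even following pepsin. The size and direction of any resulting bias remain unresolved, so we will establish the mask before comparing groups.

1. **Pilot staining.** Sections from both groups will receive pepsin at 1 mg/ml in 3% acetic acid for 50 minutes at 37 °C. We will label GFAP, collagen IV and an endothelial marker verified to stay continuous under these conditions.
2. **Gap assessment.** Working from endothelial outlines in z-stacks, we will compare collagen-negative fractions between GFAP-rich and GFAP-poor segments, matched for depth and diameter.
3. **Mask selection.** Collagen IV will qualify only if it is continuous in both groups, including where GFAP is dense. Otherwise we will first try a cold-perfused fluorescent dextran–acrylamide cast. In mice, this fills nearly the whole vascular bed and retains GFAP staining, whereas tomato lectin is incomplete and gelatin–FITC–albumin decreases GFAP-positive area.
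4. **Validation in rats.** Before perfusing the main cohort, we will require the cast to follow the endothelium without interruption and to give GFAP staining comparable to conventional fixation.
5. **Scoring.** A blinded analyst will calculate 100 × GFAP-apposed surface ÷ total masked vessel surface, yielding one value per rat.
6. **Injury cross-checks.** Sections can look normal six weeks after repeated blast even though endfeet are swollen around a minority of vessels and isolated vessels contain markedly less GFAP. Electron microscopy and vessel immunoblots in companion animals will therefore assess injury, separately from coverage.

We will report numerical coverage from a mask that passes, and otherwise give a qualitative description with the gaps noted in the legends.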